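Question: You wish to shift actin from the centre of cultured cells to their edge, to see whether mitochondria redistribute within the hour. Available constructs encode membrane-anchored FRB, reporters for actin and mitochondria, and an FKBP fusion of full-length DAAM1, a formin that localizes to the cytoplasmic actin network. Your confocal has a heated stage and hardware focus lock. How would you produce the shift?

Model answer: Focus drift is the usual concern in such recordings, but the lock handles it. The harder matter is that the tool must act somewhere other than where it normally resides. Making and tagging a molecule doesn't ensure that it gets there, and an undelivered tool seems powerless. Cas13 guide RNAs expressed from the U6 promoter, for instance, linger in the nucleus and so underperform against cytoplasmic targets.

DAAM1 lingers too, apparently bound to the network. Rapamycin alone would barely shift it, and stationary mitochondria might wrongly be judged indifferent to actin's distribution.

I would therefore detach DAAM1 using 500 nM latrunculin A, with 1 µM rapamycin present to trap it at the membrane. After about 15–20 minutes, once minute-by-minute imaging shows actin nodes and recruitment, I would wash three times with warm medium retaining the rapamycin. I would image immediately, expecting actin to regrow preferentially at the edge. Since depolymerization might itself disturb mitochondria, control cells would receive the pulse and washes without rapamycin.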